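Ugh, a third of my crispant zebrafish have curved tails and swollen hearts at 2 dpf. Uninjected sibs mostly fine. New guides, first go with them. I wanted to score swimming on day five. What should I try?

My best bet is injection toxicity, since curved tails and heart edema are the classic nonspecific pair. One bad guide comes next, then a real phenotype. I'd repeat with a lower dose and separate the guides.

1. Check the dose and delivery. Calibrate to 1 nl in oil, inject at the one-cell stage, and compare your current RNP dose with a half and a quarter, aiming for about 50 embryos each. If the defects fall away while editing stays high, use that dose.
2. In the same clutch, inject a matched dose of Cas9 with a proven control guide, such as one against tyr or slc24a5, plus a buffer-only group. Sick buffer controls point to the needle or volume, while sick RNP controls point to dose or the Cas9 prep. Pigment loss also confirms delivery, but use a non-pigment control for swimming, since pigment affects vision and tracking.
3. Inject each new guide alone. If just one causes trouble, suspect an off-target or a dirty prep and replace it. Repurify homemade guides or buy synthetic ones.
4. Sequence the target in about eight sick and eight normal embryos. Healthy fish with plenty of frameshifts argue against the gene being responsible. If independent guides give the same defects at a dose the controls tolerate, it's probably real, and I'd confirm in a stable line.

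You can still use this batch as a pilot. Separate the affected fish, euthanize severe cases, and on day five test only straight larvae with no edema and an inflated swim bladder. Apply the same criteria to controls, record the exclusions, and genotype afterward, because the healthy ones may simply be the least edited.

If the defects do prove to be on target, day-five swimming will mostly report poor health, so try touch-evoked escape at 2 dpf in straight embryos instead.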